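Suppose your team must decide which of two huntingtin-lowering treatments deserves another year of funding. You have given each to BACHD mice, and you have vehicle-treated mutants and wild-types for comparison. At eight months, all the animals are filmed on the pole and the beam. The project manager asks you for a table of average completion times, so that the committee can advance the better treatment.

Before choosing, ask where the vehicle-treated mutants stand. Despite rotarod deficits, BACHD mice can finish ahead of wild-types from 2 to 12 months, as young N171-82Q mice can on the pole. A treatment that works may therefore slow them down, and rewarding speed could fund the wrong one. Define rescue as movement toward wild-type values, and judge it chiefly by slips, with time alongside. The direction varies with model, age and task, and laboratories report mixed results, so confirm it in your own two control groups first.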